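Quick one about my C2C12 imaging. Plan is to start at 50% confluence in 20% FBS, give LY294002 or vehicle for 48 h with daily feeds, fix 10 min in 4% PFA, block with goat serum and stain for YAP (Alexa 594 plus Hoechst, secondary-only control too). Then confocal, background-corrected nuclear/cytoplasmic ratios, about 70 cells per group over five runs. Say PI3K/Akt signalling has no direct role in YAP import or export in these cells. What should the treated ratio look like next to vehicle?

The thing to consider is how crowded each culture will be when you fix it. C2C12 cells in 20% FBS double in roughly 12–20 hours, so vehicle wells starting at 50% will be confluent in about a day and packed by 48 hours. LY294002 inhibits PI3K and mTOR and slows proliferation substantially, so treated cells should stay sparser and better spread.

That matters because YAP responds strongly to crowding. Cell contact and reduced spreading move it into the cytoplasm, whereas spread cells keep it nuclear. Even one lost doubling means about a twofold density difference, right across the range where this shift happens. Daily feeds sustain the vehicle cells' growth, and neither background correction nor the secondary-only control removes the effect. A toxic dose could round cells up and push YAP the other way, but you would see that in their shape.

So expect a higher nuclear/cytoplasmic ratio with LY294002 than with vehicle, even with no direct role for PI3K/Akt in transport. To separate the two, seed so that both groups finish at the same subconfluent density, compare ratios at matched local Hoechst counts, and add a 1–4 hour treatment, before cell numbers diverge.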